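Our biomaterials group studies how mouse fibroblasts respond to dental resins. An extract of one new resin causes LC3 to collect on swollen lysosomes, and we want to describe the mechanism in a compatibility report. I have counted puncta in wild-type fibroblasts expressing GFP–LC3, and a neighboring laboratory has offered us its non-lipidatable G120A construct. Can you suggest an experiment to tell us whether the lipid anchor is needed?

Most people would put G120A into the same fibroblasts and take a diffuse signal as proof that the anchor is needed. However, those cells go on lipidating their own LC3, which may be recruited ahead of the mutant. G120A can stay diffuse in wild-type cells yet form puncta under identical treatment once all LC3 lipidation is removed. Build your experiment around that possibility.

1. Get Atg5-knockout mouse fibroblasts with their matched parental line. Treat both with chloroquine and immunoblot them. LC3-II must be absent from the knockout.
2. Make four cultures by expressing GFP–LC3 and G120A individually in each line.
3. Expose each to blank extraction medium, resin extract or two hours of starvation, giving twelve groups. Only starved parental cells with the normal reporter should show a starvation response.
4. Count puncta per cell and take extract minus blank within each culture. Knockouts can have dots at rest because accumulated p62 gathers unlipidated LC3 into aggregates.
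5. Stain for LAMP1 to establish that swollen lysosomes form in both lines and that the new puncta sit on them.
6. Wash out soluble protein with saponin, then probe the remainder for endogenous LC3 against a membrane protein loading control. Extract-induced retention of LC3-I in knockouts lacking LC3-II supports binding without the anchor. Similar retention in the parent makes a knockout peculiarity less likely.

Give the knockout results the most weight. When both constructs respond there, report that lipidation is dispensable, even if parental G120A stays diffuse. When the sole response is from normal GFP–LC3 in the parent, and knockout lysosomes still swell, report support for dependence. When only the normal construct responds in knockouts, investigate leftover or ATG5-independent lipidation.

Evidence for masking is narrow, and competition has not been shown to cause it. Whether it occurs with your cells and resin is something this experiment must determine.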